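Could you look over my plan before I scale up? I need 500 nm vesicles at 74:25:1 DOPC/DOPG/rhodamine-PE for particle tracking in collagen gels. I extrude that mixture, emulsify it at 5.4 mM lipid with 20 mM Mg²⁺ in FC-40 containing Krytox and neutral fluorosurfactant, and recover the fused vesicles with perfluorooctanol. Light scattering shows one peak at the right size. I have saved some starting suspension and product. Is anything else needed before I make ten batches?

Send both saved samples for LC-MS with internal standards, because your product may be nearer 50% DOPG. Droplet processing recovers DOPG about three times as efficiently as DOPC or dye, making the membrane more negative, which sizing cannot reveal. Calculate r as each lipid's product/start signal ratio divided by DOPG's. Mix lipids in proportion to target/r. If r is one third for DOPC and dye, use 88.8:10:1.2. This correction is unproven, so try 7%, 10% and 13% DOPG, and scale up whichever product measures closest to 25%.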